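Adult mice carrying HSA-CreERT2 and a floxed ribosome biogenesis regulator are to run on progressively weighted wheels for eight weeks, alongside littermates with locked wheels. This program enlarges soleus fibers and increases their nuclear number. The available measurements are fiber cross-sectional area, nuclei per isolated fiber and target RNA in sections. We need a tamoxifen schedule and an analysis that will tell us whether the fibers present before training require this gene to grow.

Begin with where the nuclei of a trained fiber come from. It starts with N0 and ends with N1, and satellite cells supply the difference.

If induction at rest recombines a fraction e of the original nuclei, the fiber holds e × N0 deleted nuclei. Provided that these persist and all newcomers arrive intact, the final unrecombined fraction is

U = 1 − e × N0/N1.

For illustration, e = 0.9 and a 20% gain in nuclei give U = 0.25.

Feeding tamoxifen throughout training looks like a way to shrink U. However, progenitors activate the skeletal actin promoter as they differentiate, so they can lose the gene too, probably before joining a fiber. If they need it to fuse, N1 itself falls and growth suffers. Impaired fusion can remove half or more of load-induced growth, even when the original fibers have no use for the gene. Deletion must therefore end before activation begins, and U must be measured. The procedure follows from that.

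1. Inject tamoxifen in both Cre-positive and Cre-negative mice on days −18 to −14, and unlock the wheels on day 0. Give none thereafter. This gap is precautionary, and a stable protein may require longer.
2. Establish deletion and e in the myonuclei of locked-wheel mice.
3. Sort myogenic cells, including differentiating ones, around running days 3–7. Tamoxifen-dependent recombination in them calls for a longer gap. Do check, because the evidence is indirect, comes from surgical overload and varies between laboratories.
4. Take N0 from sedentary knockouts and N1 from trained knockouts, calculate U, and locate restored transcript by in situ hybridization.
5. Compare fiber areas, since mass can rise without hypertrophy. Stain an early cohort, near day 7, for embryonic myosin to identify new fibers.

Normal growth with substantial re-expression is inconclusive. A separate, continuously dosed group can then test deletion in fibers and progenitors together, with a Pax7-CreERT2 group helping to distinguish their roles.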